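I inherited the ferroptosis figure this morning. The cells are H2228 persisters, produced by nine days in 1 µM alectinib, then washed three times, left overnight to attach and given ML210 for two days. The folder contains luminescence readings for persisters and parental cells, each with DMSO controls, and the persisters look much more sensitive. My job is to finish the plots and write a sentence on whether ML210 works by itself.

I know the medium was changed, but I don't know that ALK came back on. It can remain suppressed a day after alectinib removal, which would make this effectively a combination. Evidence on recovery time is sparse, so I'll repeat our wash and blot phospho/total ALK at dosing, at readout and out to day 15, against parental and on-drug cells. Once ALK recovers, I'll test ML210 with and without alectinib and recheck tolerance, which also fades. For now I'll write "sensitive in inhibitor-free medium one day after washout; ALK suppression may persist."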